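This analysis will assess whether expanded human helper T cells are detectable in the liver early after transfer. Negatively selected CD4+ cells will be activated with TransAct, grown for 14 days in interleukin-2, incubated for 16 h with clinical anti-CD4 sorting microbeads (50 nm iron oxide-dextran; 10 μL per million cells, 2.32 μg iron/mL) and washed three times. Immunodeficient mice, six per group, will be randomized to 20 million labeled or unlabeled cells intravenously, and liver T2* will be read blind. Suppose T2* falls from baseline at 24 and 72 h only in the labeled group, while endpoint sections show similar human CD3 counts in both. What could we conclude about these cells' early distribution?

Because the beads bind CD4, labeling could alter signaling and hence where the cells travel. However, CD4 engagement without T cell receptor stimulation is a weak input beside TransAct activation and two weeks in interleukin-2. To undermine the result, it would have to create or substantially change liver accumulation, and similar CD3 counts in the unlabeled group argue against that. Subtle cytokine changes remain possible but would not alter this conclusion.

T2* also reports iron regardless of which cell holds it. Three washes should leave little free material, although beads from dying T cells could pass to Kupffer cells. This could contribute appreciably to the signal and prevents conversion of T2* into a live cell count. It would overturn the finding of liver localization only if human cells were absent, which the sections test independently.

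Provided the CD3 counts are above staining background, the supported conclusion is that some transferred cells reach the liver and are present at the endpoint, with their label detectable by MRI at 24 and 72 h. Labeling has no evident effect on endpoint liver accumulation. The data do not establish what fraction of the dose is there or how the liver compares with other organs.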